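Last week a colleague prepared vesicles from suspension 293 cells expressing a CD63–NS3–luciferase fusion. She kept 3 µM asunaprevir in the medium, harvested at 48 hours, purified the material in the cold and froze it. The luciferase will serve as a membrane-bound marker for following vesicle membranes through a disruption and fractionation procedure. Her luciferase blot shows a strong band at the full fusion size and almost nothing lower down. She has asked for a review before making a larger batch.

The usual way to handle this construct is to block the protease during production, and its flaw is that the cargo stays on the anchor afterward. Washing out the drug and warming the purified vesicles, even for 72 hours, gives no appreciable release. When the goal is soluble cargo in the lumen, the answer is to omit asunaprevir, since cleavage appears slow enough for both loading and release to occur.

Here, however, the luciferase is meant to mark membranes. Nothing in her experiment calls for release, and any freed enzyme would spill into the soluble fraction on disruption and confuse the tracing. Her use of the inhibitor is correct, and the single high band is the desired product. She should scale up as follows.

1. Transfect the cells and grow them at 37°C in serum-free medium containing 3 µM asunaprevir, as before.
2. Include a small culture expressing unanchored luciferase. Its vesicles should carry negligible signal, and its cell lysate will show roughly where free enzyme runs.
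3. Collect the medium at 48 hours. Purify at 4°C by differential centrifugation, flotation through iodixanol and a wash in PBS.
4. Count the particles, then use them fresh or store aliquots at −80°C.
5. Blot cells and vesicles for luciferase. The fusion should lie roughly 60 kDa above the free enzyme, depending on glycosylation and the construct.
6. Calculate the attached share as fusion/(fusion + free), which should be close to one. Record fusion signal per particle so that batches can be compared.
7. Measure light output from an aliquot to confirm that the attached enzyme is active.

Evidence that the linkage persists comes from Cre in intact vesicles, so she should also blot one sample after her disruption procedure. If the fusion is still whole, the protocol needs no change.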